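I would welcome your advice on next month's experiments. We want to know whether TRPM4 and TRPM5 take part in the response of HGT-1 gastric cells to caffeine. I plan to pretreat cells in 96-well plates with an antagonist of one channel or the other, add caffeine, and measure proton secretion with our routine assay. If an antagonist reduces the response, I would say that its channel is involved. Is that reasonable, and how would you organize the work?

A reading taken with an antagonist reflects both the loss of channel activity and any separate effect the compound has on the measurement. How far you can trust a reduction therefore depends on what you measure.

In HGT-1 cells, the difficulty appears when sodium is followed with SBFI. The TRPM5 blocker TPPO at 500 μM raises that signal with no caffeine present, and the two together give around twice caffeine's response, although silencing TRPM5 takes most of that response away. For sodium work, you would test the blocker alone and with caffeine at several doses before interpreting it.

You are measuring caffeine-evoked proton secretion. For this readout in these cells, antagonists of either channel lower the response, and knockdown agrees with them. Your interpretation is sound, and I would organize the work in the ordinary way.

1. Seed the cells evenly and distribute treatments across the plate, so that no condition sits only at the edge.
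2. Prepare each antagonist at its customary concentration for this secretion assay, and give every well the same final amount of solvent.
3. Include unstimulated solvent wells, caffeine wells, caffeine with the TRPM4 antagonist, and caffeine with the TRPM5 antagonist, along with your routine assay controls.
4. Keep pretreatment time, caffeine concentration and measurement window identical across groups.
5. Express secretion relative to the unstimulated wells by subtracting their value. Then calculate percent inhibition as 100 × (1 − response with antagonist ÷ response with caffeine only).
6. Repeat on independent passages, averaging replicate wells within each, and report the inhibition for each antagonist with a confidence interval.

You do not need to put an siRNA project or a new dose search ahead of this experiment. Run the plates as planned, and read a consistent drop in secretion as evidence that the targeted channel is involved.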